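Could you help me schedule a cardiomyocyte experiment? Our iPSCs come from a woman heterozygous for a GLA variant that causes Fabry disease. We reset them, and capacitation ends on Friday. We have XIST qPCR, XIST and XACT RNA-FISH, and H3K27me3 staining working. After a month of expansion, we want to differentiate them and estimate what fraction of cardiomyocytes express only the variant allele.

That fraction depends on the inactive X staying silent, so spend the month in E8. Keeping Wnt inhibited with XAV939, Activin A and FGF2 seems cautious, but XIST is lost sooner in that medium. If the healthy allele then reactivates, you will undercount affected cells.

On Friday, freeze vials and take baseline RNA and coverslips. Grow the remainder on Geltrex in 5% oxygen with daily E8, checking XIST every few passages. Image all three markers at baseline, three weeks and harvest. Nuclei with XIST over an H3K27me3 domain pass, even with two XACT signals, because XACT can outlast inactivation. Nuclei lacking both marks and showing biallelic XACT are eroded. If their share keeps growing, return to your vials, since E8 cannot reverse the loss.

Differentiate early, then measure GLA alleles in single cells without presuming an even split. The medium advice has limited support, which you can test by growing part of Friday's batch in each medium. Resetting also erases most imprints, so make sure your readouts do not require them.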